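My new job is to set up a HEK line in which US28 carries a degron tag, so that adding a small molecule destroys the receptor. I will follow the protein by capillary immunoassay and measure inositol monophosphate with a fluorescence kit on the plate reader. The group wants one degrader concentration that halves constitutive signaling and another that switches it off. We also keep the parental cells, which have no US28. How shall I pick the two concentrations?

It is tempting to take the concentrations that halve and erase the protein peak. But US28 signaling can fall far less than US28 protein. In Tet-off HEK cells, roughly half the raw inositol phosphate signal remains with over 90% of the protein gone, and a fifth to a quarter with over 99% gone. Those guides rest on one clone. In infected glioblastoma cells, the receptor signals strongly even when a blot cannot detect it. Nobody knows why, and the mismatch isn't established for degrons, so I need my own comparison.

I will start by plating tagged cells with vehicle, tagged cells across a degrader series, and parental cells given the same treatments. The parental wells matter most. If I used the highest degrader concentration as my baseline, I would be defining any surviving activity as zero.

Next I will run the kit on all the wells together and convert fluorescence to inositol monophosphate with its standard curve. Before interpreting anything, I must confirm that the vehicle-treated tagged cells signal above the parental cells. Otherwise the assay cannot tell me whether anything has been switched off.

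I will measure protein in parallel wells, viewing several exposures so that I catch weak peaks.

For each concentration, I will subtract the matching parental reading and divide by the similarly corrected vehicle reading. Then I will plot that fraction against remaining protein. The half-activity concentration is the one that gives 0.5, even if very little receptor is left there.

Finally, I will compare the most depleted wells with the parental wells. If they match, I can offer that concentration as off for this readout. If they are well above, I will report them as active, with or without a protein peak, and give the group the receptor-null cells for its zero condition.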